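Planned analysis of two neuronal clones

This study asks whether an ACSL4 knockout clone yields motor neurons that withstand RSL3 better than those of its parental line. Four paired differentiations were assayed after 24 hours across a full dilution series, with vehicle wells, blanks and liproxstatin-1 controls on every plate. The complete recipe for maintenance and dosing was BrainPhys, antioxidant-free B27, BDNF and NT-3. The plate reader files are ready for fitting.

The clones will be compared in the ordinary way. Added thiols such as β-mercaptoethanol can make neurons appear resistant to RSL3, although labs report mixed results and anyone using one should test with and without it. This recipe has no such supplement, so no extra condition is needed. We will calculate viability as 100 × (treated − blank) / (vehicle − blank), fit each curve, and compare log EC50s paired by differentiation, reporting bounds where viability stays above half. A consistently higher knockout EC50, with parental death rescued by liproxstatin-1, will indicate greater ferroptosis resistance.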